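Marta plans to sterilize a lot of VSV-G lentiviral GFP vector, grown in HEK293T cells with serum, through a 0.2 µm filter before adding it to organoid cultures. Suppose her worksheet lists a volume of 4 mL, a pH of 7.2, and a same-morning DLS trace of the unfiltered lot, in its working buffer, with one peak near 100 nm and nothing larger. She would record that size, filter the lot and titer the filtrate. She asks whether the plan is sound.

Filtering and then titering is the ordinary choice, and it is right here. Serum-grown VSV-G vector causes trouble when it is clustered, as happens when serum protein is scarce relative to virus. DLS then shows a peak near 400-500 nm, and a 0.2 µm filter can remove about half the p24. Marta's trace comes from unfiltered material in the very buffer she will use, and it has no such peak. There is nothing for added serum to disperse. She should record the size, filter the lot and titer it as planned.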